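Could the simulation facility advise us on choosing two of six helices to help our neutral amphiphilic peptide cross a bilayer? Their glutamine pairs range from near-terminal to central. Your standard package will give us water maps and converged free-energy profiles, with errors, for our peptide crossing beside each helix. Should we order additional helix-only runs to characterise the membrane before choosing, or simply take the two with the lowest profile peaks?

With a series like this, we first ask whether the score demands anything beyond the function you want, since designs lacking that extra would be overlooked. Toxicologists meet this when dying kidney cells fail to raise an injury marker that must be both made and shed.

Your water maps could mislead in that way, because central polar residues can ease crossing through a loss of lipid tails that brings in no water. Findings on this are inconsistent, so anyone screening by hydration should also count tail beads at the midplane and verify the order against barriers.

You, however, will already have the barrier for every design. It reflects the helix's help whether the disruption is wet or dry, so there is no additional condition to fail. Skip the extra runs and take the two lowest barriers, measuring each from its profile's lowest point to its highest.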